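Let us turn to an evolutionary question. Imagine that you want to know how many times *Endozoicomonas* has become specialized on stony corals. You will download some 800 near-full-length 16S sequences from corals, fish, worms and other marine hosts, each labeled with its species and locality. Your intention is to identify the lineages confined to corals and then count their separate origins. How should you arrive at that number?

A quick count from one tree would treat uncertain branches as evolutionary events. Likelihood, parsimony and Bayesian trees of such data conflict pairwise on about two-thirds of their splits. So keep the dominant 16S copy type, an unproven precaution against divergent copies, then build all three and take their strict consensus. Several host-specific clades survive, but most relationships collapse, so separate clades need not mean separate origins. List the surviving coral-only clades that span several species and localities, and wherever their connections collapse, report the number of origins as unresolved.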